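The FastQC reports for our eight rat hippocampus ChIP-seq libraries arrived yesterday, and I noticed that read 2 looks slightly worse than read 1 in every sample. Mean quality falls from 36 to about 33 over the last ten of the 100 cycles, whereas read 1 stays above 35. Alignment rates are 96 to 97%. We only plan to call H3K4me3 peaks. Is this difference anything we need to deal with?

No, this is normal and you can go ahead. Read 2 is usually a little worse on Illumina instruments because it is sequenced later, after the clusters have been regenerated. Seeing the same dip in all eight libraries fits that explanation. Q33 still means only about one error in 2,000 bases, and 96 to 97% alignment is excellent.

There's no need to quality trim or shorten read 2. Adapter trimming is only worth revisiting if FastQC shows appreciable adapter content towards the read ends.

Keep properly paired reads with mapping quality of at least 20 to 30, remove duplicates, and run MACS2 with -f BAMPE, the default narrow peak mode and your input control if you have one. Supply a rat effective genome size, roughly 2.5e9, because the default is human.

The more useful quality checks are strong enrichment around transcription start sites, a similar fraction of reads in peaks across samples, and good agreement between replicates. If FastQC also flags GC content, that's expected for H3K4me3, which enriches CpG island promoters.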